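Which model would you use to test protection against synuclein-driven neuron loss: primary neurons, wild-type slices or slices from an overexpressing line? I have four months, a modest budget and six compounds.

I would use wild-type primary neurons seeded with preformed synuclein fibrils. Each run takes three to four weeks, so you can afford a pilot and three independent repeats with dose responses. Wild-type slices often show only modest loss after five weeks or more, and an overexpressing line adds breeding and genotyping time.

Plate E16 to E18 mouse hippocampal or cortical neurons on poly-D-lysine in 96-well plates, at about 20,000 per well. Add mouse fibrils at day seven, since they seed mouse neurons better than human fibrils do. Spend the first month comparing 1, 2 and 5 micrograms per mL at 14 and 21 days after seeding, with PBS and monomer controls. Aim for 30 to 50% loss with healthy controls.

Then test each compound at four concentrations, with four to six wells each and DMSO matched at 0.1% or less. Replenish drug with each half medium change, and include compound-only wells to catch toxicity. Use automated NeuN counts as the primary readout, with pS129 synuclein and MAP2 to show whether protection comes with less pathology. Treat each culture preparation as one replicate. Start dosing at seeding, then retest hits starting three days later to separate protection from blocked uptake.

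Weak fibrils are the likeliest thing to cost you a month. Buy one validated, low-endotoxin batch, store single-use aliquots at minus 80, and sonicate just before use to fragments of around 50 nm. Check for pS129 inclusions seven to ten days after seeding in the pilot. If you get abundant inclusions but little death, AAV synuclein overexpression is a reasonable fallback.

Slices are the better first choice if your compounds act through microglia or inflammation. In that case, use seeded slices from the overexpressing line if the colony is already producing pups, since pathology generally develops faster. Otherwise, keep wild-type slices for confirming your best one or two compounds, and start those cultures by the beginning of month three.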